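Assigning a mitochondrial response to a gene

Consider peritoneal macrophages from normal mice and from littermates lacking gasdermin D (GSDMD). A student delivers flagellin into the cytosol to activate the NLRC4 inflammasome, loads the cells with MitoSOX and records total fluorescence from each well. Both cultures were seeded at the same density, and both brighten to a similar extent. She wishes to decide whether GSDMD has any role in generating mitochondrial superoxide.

Equal seeding does not ensure equal numbers at the reading. A well reports roughly its retained cells multiplied by their average brightness, and pyroptosis preferentially removes wild-type cells. Reading very early may miss the response, while selecting dye-excluding cells discards those with open pores.

Glycine helps because it prevents bursting without closing GSDMD pores. The student should run resting and stimulated cultures of both genotypes with and without 5 mM glycine, supplied an hour before flagellin and in every solution thereafter.

Before staining, she must measure lactate dehydrogenase release as 100 × (sample − resting)/(fully lysed − resting). Protected wild-type cultures should release about as little as knockouts. A remaining gap calls for milder or shorter stimulation.

She then expresses blank-subtracted fluorescence relative to each matching resting control and tests the genotype-by-glycine interaction by two-way ANOVA across independent experiments. Higher wild-type fluorescence uncovered by glycine supports a role for GSDMD. Because the approach has little validation across triggers and cannot correct apoptosis or detachment, she should also count the remaining cells.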